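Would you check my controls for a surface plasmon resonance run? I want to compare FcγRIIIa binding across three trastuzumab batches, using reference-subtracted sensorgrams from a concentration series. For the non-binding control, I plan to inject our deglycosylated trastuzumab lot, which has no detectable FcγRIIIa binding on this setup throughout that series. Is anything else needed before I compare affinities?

Your control is suitable. Deglycosylated trastuzumab can mislead in killing assays with primary CD56+ cells and HER2-rich targets, where high doses can still trigger lysis. You are measuring only FcγRIIIa binding, and your lot is already shown to be negative at those concentrations. That qualification does not extend to FcγRI.

Inject the batches and control under identical conditions, subtract the reference channel and buffer blanks, and fit all three batches with the same model. Keep the deglycosylated lot as your non-binding control and compare affinities as planned.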